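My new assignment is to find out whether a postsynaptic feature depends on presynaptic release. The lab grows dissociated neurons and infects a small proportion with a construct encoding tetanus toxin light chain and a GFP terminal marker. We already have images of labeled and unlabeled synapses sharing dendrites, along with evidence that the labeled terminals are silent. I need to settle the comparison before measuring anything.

Knowing that green means silent doesn't tell me that dark means active. Traces of toxin can cleave VAMP2 without detectable reporter, so no brightness cutoff guarantees working neighbors. Using them could pull a real effect toward zero.

I'll therefore compare green with green. Sister cultures will receive toxin or reporter-only virus on one day, at matched sparse labeling. In each, I'll select unambiguous GFP-positive contacts onto cells lacking GFP. That gives me toxin-free controls with the same viral preference for cell types. Coverslips are my units, and preparations are my blocks.

Since the warning rests on one culture system, I should measure the problem here. I'll pick terminals by bassoon with the uncleaved-VAMP2 channel hidden, then score the VAMP2-negative fraction among dark terminals in toxin cultures (q), green ones there (s), and toxin-free terminals (b). The silenced share of neighbors is roughly (q − b)/(s − b).

If that is clearly small, our existing images become useful. I'd welcome that, because separate cultures can differ in network activity and cannot alone prove a local effect.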